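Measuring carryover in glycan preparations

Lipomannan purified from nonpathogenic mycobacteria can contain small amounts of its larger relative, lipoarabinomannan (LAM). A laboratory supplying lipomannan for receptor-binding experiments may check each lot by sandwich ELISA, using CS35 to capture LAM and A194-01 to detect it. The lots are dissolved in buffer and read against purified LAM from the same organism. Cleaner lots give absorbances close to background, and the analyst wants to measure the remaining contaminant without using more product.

Treat both the test aliquots and the LAM standard with mild alkali before assay. Native LAM bears succinate and other esters, which probably conceal many terminal arabinan epitopes. Assaying it unchanged therefore wastes potential signal. Once deacylated, it can saturate this sandwich at concentrations roughly an order of magnitude lower.

Add one volume of 0.5 N NaOH and incubate at 37 °C. Two hours is a conventional starting point, but try 30 and 60 minutes too, and adopt the shortest time giving the full effect. Neutralize with equimolar acid and desalt. Prepare a native standard using acid and base mixed beforehand, and match the two standards by recovered carbohydrate. Dilute twofold from about 12.5 ng/mL, carrying the treated standard three or four steps further. The gain is native EC50 divided by treated EC50. Read treated lots only against the treated curve.

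Never judge the treatment on directly coated antigen. Alkali removes the anchor's fatty acids, so poor adsorption can disguise the benefit. Antibody capture avoids that penalty.

Support is limited to this antibody pair and culture-derived LAM in buffer. Verify spike recovery in lipomannan, and establish the detection limit separately.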